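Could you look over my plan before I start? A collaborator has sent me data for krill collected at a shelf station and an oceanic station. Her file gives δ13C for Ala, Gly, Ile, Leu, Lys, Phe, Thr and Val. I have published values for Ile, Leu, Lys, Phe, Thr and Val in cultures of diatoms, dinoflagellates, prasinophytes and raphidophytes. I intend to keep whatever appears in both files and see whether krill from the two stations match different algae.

Your plan is fine. Keeping only shared columns goes wrong when it removes something the published separation relied on. For these cultures the main concern is Ile, because diatoms and prasinophytes become hard to tell apart without it. Your collaborator measured Ile and the other five reference amino acids, so you retain the complete panel. You can go straight to the standard analysis.

1. Set Ala and Gly aside. They are nonessential, so the krill can make them, and they have no role in this model.
2. For each culture and each krill sample, average the six remaining δ13C values and subtract that average from each value. This removes differences in overall carbon baseline and leaves the pattern among amino acids. Start from uncentred values in both files.
3. Leave one centred column out of the fit. The six add up to zero, so any five contain all the information.
4. Train a linear discriminant analysis on the cultures, with the four algal groups as classes. Hold out each culture in turn, predict its group and tabulate the results as a confusion matrix. Expect all four groups to separate well.
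5. Apply the fitted model to the krill and plot them on the same discriminant axes as the cultures.
6. Flag any krill sample lying far from every cluster. The library contains no cyanobacteria, and the classifier will pick one of its four classes even when none fits. A high assignment probability does not by itself show a close match.
7. Count the assignments at each station and compare them, keeping diatoms and prasinophytes as separate sources.

When you write this up, say how many samples from each station most resembled each group. Those counts should not be presented as the fraction of the diet that each alga supplied.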